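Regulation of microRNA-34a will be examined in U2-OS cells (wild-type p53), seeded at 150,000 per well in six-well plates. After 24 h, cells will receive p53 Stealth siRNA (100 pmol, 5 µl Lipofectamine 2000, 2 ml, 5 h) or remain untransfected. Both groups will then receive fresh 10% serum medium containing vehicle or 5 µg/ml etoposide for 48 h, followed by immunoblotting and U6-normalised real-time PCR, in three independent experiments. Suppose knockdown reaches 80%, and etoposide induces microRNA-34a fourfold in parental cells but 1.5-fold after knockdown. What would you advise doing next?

The knockdown cells differ from the parental cells in having received lipid and an RNA duplex as well as in having less p53, so it is worth asking whether transfection alone could shrink a fourfold induction to 1.5-fold.

It would have to either disable most of the etoposide response or raise basal microRNA-34a enough to compress the ratio. The exposure is an ordinary one: 50 nM siRNA for five hours, removed before the drug is added. Mild transfection stress would tend to activate p53 and add to the damage response, making a large loss of that response unlikely. Compression alone would require the baseline to rise about 2.7-fold in cells that have lost most of their p53, and this would be obvious in the vehicle samples already collected. Substantial promoter methylation within two days of a brief lipofection is also implausible.

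By contrast, p53 directly activates transcription of microRNA-34a, and etoposide at about 8.5 µM is a suitable stimulus in these cells. Removing 80% of p53 should remove much of the induction, and the remaining protein could readily account for the residual 1.5-fold rise. That residue is therefore no reason to propose a p53-independent pathway. Although the design does not formally isolate the effect of transfection, loss of p53 is much the likeliest explanation for a change of this size and direction.

I would accept that the induction is largely p53-dependent and move on to whether it is directly transcriptional here. Include a non-targeting duplex as the routine comparator in that work, and measure the primary microRNA-34a transcript and p53 binding at its promoter by chromatin immunoprecipitation, with and without etoposide.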